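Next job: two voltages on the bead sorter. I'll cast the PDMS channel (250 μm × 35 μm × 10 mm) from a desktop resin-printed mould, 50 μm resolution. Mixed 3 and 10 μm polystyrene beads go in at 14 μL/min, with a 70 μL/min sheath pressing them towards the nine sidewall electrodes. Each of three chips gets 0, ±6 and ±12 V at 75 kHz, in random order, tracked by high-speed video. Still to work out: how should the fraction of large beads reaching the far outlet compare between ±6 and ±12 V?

I'm borrowing a method developed on smooth, accurate photoresist moulds, so I should ask what printed resin changes. Light bleed will leave wavy walls. My 84 μL/min gives a mean speed of about 0.16 m/s and a Reynolds number near 10, so streamlines should bend around gentle ripples and recover. To erase a voltage effect, the walls would have to scatter beads permanently by tens of micrometres, which seems unlikely. The same walls are also present at every voltage, and the 0 V run shows any passive deflection.

The method also assumes a faithful depth and a surface on which PDMS cures. A 35 μm feature is marginal for this printer, and resin residues can inhibit curing, so I'd wash and post-cure the mould and measure its height. A depth error would shift the sorting threshold on each chip, but wouldn't reverse the voltage ranking.

In ordinary dilute buffer at 75 kHz, polystyrene is less polarizable than the liquid and is repelled from the electrodes. The force scales with radius cubed and voltage squared, so doubling the voltage quadruples it at a given position. Displacement grows less than fourfold because the gradient fades away from the wall, and the beads have only about 60 ms in the channel.

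I expect a clearly larger fraction of the 10 μm beads to reach the far outlet at ±12 V than at ±6 V, with the 3 μm beads mostly staying near the electrode side. The fractions won't follow a fourfold rule, because they depend on how many beads cross the outlet's dividing streamline.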